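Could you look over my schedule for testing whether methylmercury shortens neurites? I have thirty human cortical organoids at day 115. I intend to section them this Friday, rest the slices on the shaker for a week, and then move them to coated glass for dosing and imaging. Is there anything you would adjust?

Drop the week on the shaker, and section on the day you plate. Resting seems gentler, but slices left floating for days can lose their ability to attach, leaving you no neurites to measure. Waiting with whole organoids may mean more central necrosis, but that tissue usually falls away while the rim sprouts.

1. The night before, put 0.1 mg/mL poly-D-lysine on the glass.
2. Next morning, rinse and dry it, coat with Matrigel for one hour at 37°C, and rinse with saline.
3. Embed your smaller organoids in 3% low-melt agarose and cut at 200–250 µm in ice-cold buffered saline.
4. Give the slices just 1–3 hours in the incubator.
5. Transfer those with healthy edges, hollow or not, using a wide-bore tip. Add medium gently.
6. Confirm attachment at the two-day feed before dosing.

Controls should sprout within about four days of plating. Stain before measuring, since astrocyte processes can resemble neurites. The timing advice rests on limited observations, so test any longer rest against fresh slices from the same batch.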